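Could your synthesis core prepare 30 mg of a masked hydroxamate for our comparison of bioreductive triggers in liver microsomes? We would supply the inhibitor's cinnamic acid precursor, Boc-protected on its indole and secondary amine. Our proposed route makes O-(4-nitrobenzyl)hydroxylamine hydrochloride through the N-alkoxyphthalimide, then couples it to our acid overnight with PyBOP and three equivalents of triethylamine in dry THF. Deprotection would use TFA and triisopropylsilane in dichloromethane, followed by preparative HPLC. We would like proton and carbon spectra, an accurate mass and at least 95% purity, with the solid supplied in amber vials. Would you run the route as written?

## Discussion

Can I make the alkoxyamine without harming the nitro group? I expect so. Alkylating N-hydroxyphthalimide with 4-nitrobenzyl bromide is routine. Hydrazine then removes the phthaloyl group under mild conditions, and it should not reduce the nitroarene without a catalyst or forcing heat. The hydrochloride is a convenient solid.

Is there enough base for the coupling? One equivalent frees the alkoxyamine and another deprotonates the acid. Three should suffice with a modest excess of the salt. Solubility in THF may be limited, but an overnight reaction can tolerate a suspension. Could conjugate addition compete? The activated carbonyl is much more reactive than the cinnamate alkene, so I expect little. Both nitrogens on the precursor are protected.

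Will the mask survive TFA? This is the step I would question for an electron-rich benzyl group. Here the nitro group strongly disfavours the benzyl cation, so the linkage should hold while the Boc groups leave. The N–O bond should also tolerate these conditions.

Could the silane reduce something? Indoles can become indolines with silanes in TFA. That is chiefly a problem with triethylsilane, and the bulkier triisopropylsilane is the usual way to limit it. I would not expect it to reduce the nitro group or cinnamamide during a normal deprotection. The indole Boc may clear more slowly than the amine Boc, so I would follow the step by LC-MS and stop when it is complete.

Is the specification realistic? Thirty milligrams is comfortable for preparative HPLC, which should remove the phosphoramide left by PyBOP. With TFA in the eluent, the amine will probably be isolated as its trifluoroacetate, so use the salt mass for stock solutions. The requested spectra, purity and amber vials are all ordinary.

I find no persuasive reason to change the chemistry, and I am fairly confident it will deliver. Yes, I would run the route as written.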